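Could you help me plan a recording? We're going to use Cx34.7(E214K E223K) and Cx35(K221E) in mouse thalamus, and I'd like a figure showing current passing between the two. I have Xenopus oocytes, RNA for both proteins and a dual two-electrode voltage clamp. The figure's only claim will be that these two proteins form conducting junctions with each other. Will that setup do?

Most people would pair one oocyte expressing each protein and measure the junctional current, and that is the right plan. The choice of host becomes an issue when an oocyte result is used to reject a variant for coupling with itself, which may be undetectable in mammalian cells. You are asking about coupling between these two partners, on which oocytes and mammalian cells agree.

Inject each RNA into a separate group of oocytes, with the usual antisense oligonucleotide to suppress endogenous Cx38. Allow time for expression, remove the vitelline envelopes, and place one oocyte from each group in contact. Prepare your normal antisense-only pairs for background.

Clamp both cells at the same holding potential. Step one through a range of voltages and record the change in current in the other, then reverse their roles. Divide junctional current by the voltage difference to obtain conductance.

Plot representative traces beside the conductances of the mixed and background pairs. If the mixed pairs conduct above background, report that the two proteins form functional junctions together.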